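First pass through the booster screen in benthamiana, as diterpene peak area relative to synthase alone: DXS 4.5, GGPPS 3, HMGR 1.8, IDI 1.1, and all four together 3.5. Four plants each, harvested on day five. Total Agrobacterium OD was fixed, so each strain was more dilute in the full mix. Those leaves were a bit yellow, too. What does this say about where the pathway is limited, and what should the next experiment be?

Your best bet is that supply through the plastid MEP pathway is limiting at DXS, with GGPP formation a second constraint. HMGR's 1.8-fold may be noise with four plants or, if your product is taxadiene, a false gain. HMGR raises a host compound that elutes just before taxadiene on HP-5ms and shares m/z 272 and 122. Rule that out, in the full mix too, before invoking cytosolic precursors crossing into the plastid. IDI shows no effect alone, though it could matter once flux rises.

The full mix doesn't show that the boosters conflict, and 3.5 may not really differ from 4.5. If it is lower, the likeliest reason is dilution of the synthase and DXS strains. Next comes stress from excess expression or disturbed isoprenoid metabolism, which fits the yellowing. A synthase already at capacity would also give a plateau.

I'd next test DXS plus GGPPS with every strain at a fixed OD of 0.1, including p19, and make the total up to 0.6 with an empty vector strain. Compare these mixes:

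- Run synthase alone, with DXS, with GGPPS and with both, to see whether the gains combine.
- Add HMGR and IDI to the pair, separately and together, to see whether either helps or harms.
- Run the pair with the synthase at 0.2, to see whether it has become limiting.
- Run empty vector and HMGR without synthase, to see whether a host peak overlaps your product.

Use six to eight plants, spreading the mixes over leaves of matched age and rotating positions, with DXS plus GGPPS on every plant as a reference. Harvest on days three and five, score yellowing, and normalise to an internal standard and dry weight. Analyse log values with plant as a block.

If the full mix recovers, dilution was the problem. If it stays low and yellow, drop the gene responsible or halve its OD, and harvest earlier. If extra synthase helps, raise its dose or put it on one T-DNA with DXS and GGPPS.

Before infiltrating, check your existing chromatograms for geranylgeraniol and geranyllinalool. A rise in the full mix suggests that GGPP is outrunning the synthase, although their absence doesn't rule this out, since much can be glycosylated. For taxadiene, also check the peak's leading edge for the host compound's m/z 218, 203, 175 and 147, and separate the two before integrating.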